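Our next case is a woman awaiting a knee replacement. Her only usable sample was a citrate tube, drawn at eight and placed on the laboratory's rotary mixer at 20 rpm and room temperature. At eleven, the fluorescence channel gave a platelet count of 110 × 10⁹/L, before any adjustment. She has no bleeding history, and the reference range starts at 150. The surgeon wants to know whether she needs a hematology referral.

Allow for a loss of about 30%, and obtain a fresh count before referring her. First multiply by 1.1 for the liquid in the tube, which gives 121. Then divide by the fraction remaining, 0.70, which gives roughly 170. Her count is probably normal.

Many of you would have allowed 10–20% for citrate. Take 15%, and you get 142 and still call her low. But that allowance suits a tube left standing for three hours. Even gentle rotation roughly doubles the loss, because it brings platelets together into clumps that fluorescence cannot count individually. A smear may be reported as clear if only groups of five or more qualify as clumps.

Report the measured value and label your estimate approximate, since people vary widely and the factor rests on one analyzer and one mixer speed. Redraw into EDTA, where rotation hardly matters. If EDTA clumps her platelets, count citrate immediately, or keep magnesium sulfate upright and still. Put that magnesium tube on the mixer, and it too will lose about a third.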